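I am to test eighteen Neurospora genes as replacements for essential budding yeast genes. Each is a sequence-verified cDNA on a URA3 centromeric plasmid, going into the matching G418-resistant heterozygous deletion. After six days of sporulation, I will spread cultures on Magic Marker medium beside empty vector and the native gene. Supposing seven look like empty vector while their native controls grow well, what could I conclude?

Most people would ask whether yeast can splice the foreign introns, but cDNAs have none.

What bothers me more is that I would be inferring absence from a bulk comparison with a blank. When a blank yields something of its own, a weak real signal can look just like it, and a strong positive control says nothing about that end of the range.

My blank is the empty-vector plate, and my weak signal would be a Neurospora protein that does its job poorly. I could end up calling a conserved function diverged. So far, I could conclude only that seven genes were negative by plating.

This plating can miss roughly a third of real complementation, sometimes even by yeast's own gene, probably in part because background colonies obscure it. The figure is thinly supported and other labs' results are mixed, so I need to check my seven directly.

I will dissect each, with both controls, on nonselective medium and wait about a week. I'll start with twenty tetrads and continue until about fifteen wild-type spores carry the plasmid, since a similar number of deletion spores should then have received it. Small colonies and third survivors count as rescue if they resist G418, grow without uracil and fail on 5-FOA. If those recur, the gene complements. I will write "does not complement" only where there are none, the native gene rescues in tetrads, and empty-vector deletion spores stay dead.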